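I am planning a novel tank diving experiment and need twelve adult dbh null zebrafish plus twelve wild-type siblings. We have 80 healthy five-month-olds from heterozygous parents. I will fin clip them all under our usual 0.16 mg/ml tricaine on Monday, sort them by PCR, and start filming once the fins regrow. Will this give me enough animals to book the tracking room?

A quick estimate of twenty nulls assumes they survive genotyping, but 0.16 mg/ml tricaine often kills adult dbh homozygotes. They survive 0.08 mg/ml, so use that from the first fish onward: 4 ml of buffered 4 mg/ml stock plus 196 ml of system water. Allow slower induction, and clip only once a fish ignores a tail pinch. You can then expect twenty nulls, give or take four. This dose rests on limited experience, so genotype any casualties and count survivors before booking. Avoid breeding your subjects, since mating sometimes kills them too.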